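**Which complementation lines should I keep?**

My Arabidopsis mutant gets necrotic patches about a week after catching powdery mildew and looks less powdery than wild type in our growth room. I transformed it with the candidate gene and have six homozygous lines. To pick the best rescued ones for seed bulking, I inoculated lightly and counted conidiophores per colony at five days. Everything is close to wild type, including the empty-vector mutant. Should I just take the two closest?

Counting young, isolated colonies is standard, but it can miss resistance that accompanies late necrosis. With few spores, lesions may not form until after harvest. Your empty-vector control already looks like wild type, so these numbers cannot demonstrate rescue.

Inoculate all lines and both controls together at roughly 100 conidia/mm², checking deposition with agar-coated coverslips. At seven days, stain a leaf from each of ten or more plants per line with trypan blue. Count mature conidiophores in five random 0.16 mm² fields per leaf, even where tissue is dead or bare. Divide the sum by 0.8 to get conidiophores/mm², as individual colonies will be indistinguishable. Keep a sparse set alongside to check early growth.

First confirm that the empty-vector mutant now sporulates less than wild type. Then choose transformants that regain wild-type sporulation and lose the patches in independent inoculations.

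That dose and day are starting points drawn from one mutant. Watch when your own lesions appear under heavy inoculation, and aim to collect about three days later.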